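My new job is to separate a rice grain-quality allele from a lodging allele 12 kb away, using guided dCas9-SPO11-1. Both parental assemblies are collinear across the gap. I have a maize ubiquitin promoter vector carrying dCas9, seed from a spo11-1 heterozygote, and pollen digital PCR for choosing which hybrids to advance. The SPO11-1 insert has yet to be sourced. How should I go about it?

Stubborn linkage makes everyone think of an inversion, but the collinear assemblies rule that out. My open decision is how much of a native gene to carry into a construct. Habit says to order just the coding sequence. Yet what gets spliced out can influence how much protein is made, and which forms, and sequencing the plasmid won't reveal that loss.

Rice SPO11-1 does have several splice forms. Whether or not that is the reason, its cDNA fusion can fail to restore mutant fertility under this very promoter. If I took the shortcut, I should expect little or no stimulation, and might spend seasons deciding that these alleles can't be parted.

I'll therefore clone the genomic sequence, introns included. Experience varies among labs, so I need to see my own version work. I'll transform callus from the heterozygote's seed, genotype for homozygous null regenerants, and score seed set against dCas9-only controls. I'll also blot anthers for intact fusion, because released SPO11-1 could rescue without being targetable.

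Even an active fusion may not stimulate this interval, so choosing hybrids needs an honest count. Each pollen run will include a wild-type hybrid and a mixture of the two parents' pollen. Any recombinant in the mixture is false, and I expect one to four per thousand, comparable to the real signal. I'll rank lines by (test − background)/(control − background), with uncertainty from all three counts.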